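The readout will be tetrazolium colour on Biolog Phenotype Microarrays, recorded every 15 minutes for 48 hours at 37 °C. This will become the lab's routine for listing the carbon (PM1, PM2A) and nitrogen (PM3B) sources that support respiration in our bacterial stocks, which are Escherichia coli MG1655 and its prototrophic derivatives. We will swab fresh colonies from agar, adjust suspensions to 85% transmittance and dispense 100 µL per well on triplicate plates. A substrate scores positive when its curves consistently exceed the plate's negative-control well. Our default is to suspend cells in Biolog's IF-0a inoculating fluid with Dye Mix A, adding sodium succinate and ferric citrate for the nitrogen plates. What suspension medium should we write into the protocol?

The colour is tetrazolium reduced by electrons from metabolism, so the fluid has to let cells respire on the test substrate while giving them little else that would do the same job.

Could a usable substrate stay blank because something is missing? IF-0a is a minimal fluid, which would matter for auxotrophs, but your strains are prototrophic. MG1655 does have a mild pyrimidine limitation from its rph mutation, yet it grows on minimal medium unsupplemented, and 48 hours allows for a slow start. Adding nutrients would mostly risk raising the background.

On PM3B the cells need a carbon source that brings no nitrogen. Succinate fits, and MG1655 respires it aerobically. Ferric citrate supplies iron, also without nitrogen, and this strain cannot use citrate as an aerobic carbon source. A derivative with a defect in succinate use would be an exception, but it would show itself through the succinate well on PM1 and the ammonia well on PM3B.

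Now, what could give colour without use of the substrate? Stored reserves, carryover from the agar, or some succinate oxidation without nitrogen could. But the negative-control well gets the same suspension, and you score against its curve, so those are accounted for.

That well can't account for a substrate reducing the dye by itself, though. Some reducing sugars, particularly pentoses and dihydroxyacetone, can do so over a long incubation. That would repeat across triplicates and could put a false entry on every strain's list. It concerns a few wells and gives no reason to change the fluid.

So write in your default: IF-0a with Dye Mix A, adding sodium succinate and ferric citrate for PM3B only. When setting up the routine, run one cell-free plate of each type, and require any well that colours there to exceed that background too.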